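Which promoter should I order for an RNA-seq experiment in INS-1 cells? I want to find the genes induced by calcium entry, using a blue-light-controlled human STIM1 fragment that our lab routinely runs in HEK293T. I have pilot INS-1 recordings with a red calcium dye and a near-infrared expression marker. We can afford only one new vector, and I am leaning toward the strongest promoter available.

Let your pilot decide, because stronger expression can weaken the stimulus. This can happen in a β-cell line when the fragment depends on native Orai, however reliable it is in HEK293T. Whether INS-1 behaves that way needs checking. For every marker-positive cell, however faint or unresponsive, divide the fluorescence rise at about 100 seconds by its pre-light baseline, and graph that against marker intensity. If the trend is downward, order the fragment and human Orai1 on one transcript under a moderate promoter. Expression should then matter little, but verify that bright cells respond before sequencing.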